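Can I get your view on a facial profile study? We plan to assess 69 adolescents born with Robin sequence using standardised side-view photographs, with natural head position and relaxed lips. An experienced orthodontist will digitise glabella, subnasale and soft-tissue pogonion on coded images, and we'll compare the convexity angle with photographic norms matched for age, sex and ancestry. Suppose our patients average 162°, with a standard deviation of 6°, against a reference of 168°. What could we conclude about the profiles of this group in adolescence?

Landmark placement involves some judgement, particularly for glabella and pogonion, which lie on smooth curves. However, sliding either point slightly along the profile changes this angle little, and I would roughly expect errors of one or two degrees. Random error is already included in your 6° standard deviation, and removing even 2° of it would leave a true spread of about 5.7°. With 69 patients, the standard error is about 0.7°, so inconsistent placement cannot plausibly explain a 6° difference.

A systematic difference from the reference method would matter more, but it would need to be equivalent to placing the chin roughly 5 to 6 mm too far back throughout. That is unlikely with standardised images and matched photographic norms using the same landmarks. The angle is also unaffected by uniform magnification or rotation within the image.

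You could conclude that these adolescents have, on average, more convex soft-tissue profiles than their reference peers, by about 6°. The 95% confidence interval is approximately 4.6° to 7.4°, treating the norm as fixed, and somewhat wider once its uncertainty is included. There is considerable individual variation, with roughly one in six reaching or exceeding 168° if the distribution is normal. The finding is consistent with a relatively retruded chin in adolescence, so the group's average profile has not fully normalised. This angle alone does not identify the skeletal cause or show how much catch-up growth has occurred since infancy.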